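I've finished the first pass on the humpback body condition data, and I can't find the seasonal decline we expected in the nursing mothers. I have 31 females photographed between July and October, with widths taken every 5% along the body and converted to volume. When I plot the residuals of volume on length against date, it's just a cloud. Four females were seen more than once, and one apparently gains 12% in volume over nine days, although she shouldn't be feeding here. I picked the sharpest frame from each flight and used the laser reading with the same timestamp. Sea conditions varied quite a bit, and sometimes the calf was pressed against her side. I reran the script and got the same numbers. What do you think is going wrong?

My best bet is that width errors from frame selection are blurring the decline. The sharpest frame may show a whale rolled, arched or submerged, and chop or a calf against her flank can shift the apparent edge. Volume goes with width squared, so a 6% width error produces your 12% gain.

Date is also probably a poor measure of how long each mother has nursed. An October female with a newborn may be fatter than an August female with a large calf, so even perfect measurements could form a cloud. Plot the residuals against calf length, as a proxy for time since birth.

The third candidate is altitude, through swell, tilt or an offset between camera and laser clocks. A 4% scale error also gives 12% in volume, although it largely cancels in residuals of log volume on log length. Check the clocks against takeoff, correct for tilt, and use the median of valid readings over a second or two of level flight.

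Start with the female who gained. If her length also rose about 4%, suspect scale. If length held but her width to length ratios rose, inspect posture and outlines, and confirm her identity. Head width is a handy control because it should barely change with condition. Then measure three to five frames per flight for all four resighted females, from different surfacings where possible, to see how large your noise is.

After that, regrade all frames blind to date, keeping those with the mother straight, level and at the surface, and average the good ones. Where the calf hides one edge, double the visible half width only if she is clearly upright. If few outlines survive, use relative width at several clear stations behind the flippers, where fat loss shows well.

Should the trend remain flat, report the slope and its confidence interval. With 31 mostly single sightings, it may well include the decline you expected, and resightings three or more weeks apart would be next season's priority.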